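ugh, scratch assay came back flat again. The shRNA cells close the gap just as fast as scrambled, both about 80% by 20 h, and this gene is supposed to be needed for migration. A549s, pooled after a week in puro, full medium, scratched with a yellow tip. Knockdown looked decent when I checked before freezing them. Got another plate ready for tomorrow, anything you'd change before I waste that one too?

I'd recheck the knockdown and drop the serum before using that plate.

1. The knockdown may have faded, since pools drift after thawing. Run qPCR or a western on the current cells. If it's below about 70%, transduce afresh and assay early.
2. Full medium may hide the defect by driving proliferation and motility. Switch the confluent plate to 0.5 to 1% serum tonight and keep it there. Alternatively, give mitomycin C (10 µg/ml, 2 h) and wash before scratching.
3. Twenty hours may miss an early lag. Image the same marked spots at 0, 6, 12 and 24 h, comparing scratches of similar width.

If it's still flat with good knockdown, try a transwell and a second hairpin or CRISPR. A549s may not need this gene for sheet migration.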